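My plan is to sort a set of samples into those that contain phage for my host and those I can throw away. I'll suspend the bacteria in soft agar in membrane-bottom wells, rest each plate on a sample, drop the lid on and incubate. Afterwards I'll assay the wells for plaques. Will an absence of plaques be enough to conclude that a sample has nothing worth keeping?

I can't conclude that with a loose lid. Lambda on E. coli, grown overnight at 37 °C, comes through in soft agar under adhesive PCR film but goes undetected under such a lid. My host might behave likewise.

I can find out by sealing half a plate, lidding the rest and incubating it over a known phage, with host-free wells on both sides to separate multiplication from diffusion. Unless that supports the lid, I'll use film throughout, and I'll keep every lidded negative sample until I've rerun it sealed.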